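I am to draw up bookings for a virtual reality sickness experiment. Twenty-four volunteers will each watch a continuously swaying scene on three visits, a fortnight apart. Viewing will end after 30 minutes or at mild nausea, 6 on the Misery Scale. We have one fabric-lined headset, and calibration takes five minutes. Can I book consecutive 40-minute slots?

Leftover sickness from the previous visit is the obvious worry, but a fortnight is ample for recovery. What bothers me is that the timetable treats a stopping score as a ceiling. Ranked symptoms needn't arrive at an even pace, so a halt halfway up may come too late to prevent the worst.

Here that would mean a soiled headset and a cancelled afternoon. With repeated physical fore-aft oscillation, roughly one person in four retches or vomits within 30 seconds of reaching 6. The cause is unknown, so for visual motion I can only suspect something similar.

Still, I can't count on mild nausea leaving time to get the headset off. Before fixing slots, I'll pilot the rule, with changes reported immediately and observation continuing after viewing, and count cases per person and per visit. Even twelve uneventful volunteers would leave room for a risk near 25%. Unless we switch to stopping at 4 or 5, itself unproven, I'll put vomiting in the consent form, order spare liners, and provisionally allow cleaning time after one booking in four.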